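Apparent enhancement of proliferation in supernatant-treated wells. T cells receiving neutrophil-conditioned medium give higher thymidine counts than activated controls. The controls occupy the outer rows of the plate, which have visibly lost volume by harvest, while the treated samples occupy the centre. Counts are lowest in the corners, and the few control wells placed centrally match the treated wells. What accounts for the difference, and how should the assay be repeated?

The difference is almost certainly an edge effect that has lowered the control counts. Evaporation from the outer wells concentrates salts and waste products and impairs proliferation, most severely in the corners. Because centrally placed controls match the treated wells, this plate gives no evidence that the conditioned medium enhances proliferation.

Repeat the assay using only the inner 60 wells, with 200 microlitres of sterile PBS or water in each of the 36 perimeter wells. Keep culture volumes at 200 microlitres and distribute the conditions across the interior, in randomised positions or balanced blocks, with at least three replicates each. Include unstimulated cells, activated controls and activated cells given the same proportion of cell-free medium incubated alongside the neutrophils. If more space is needed, use a second plate with its own controls.

Check that the incubator water tray is full, use prewarmed medium, and keep plates unstacked and away from the door and fan. If volume loss persists, use a gas-permeable seal or a loosely covered humidified box. Resuspend the cells regularly while dispensing, and keep the pulse identical across wells, typically 0.5 to 1 microcurie for the final 16 to 18 hours of a three-day culture.

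To confirm the correction, place identical activated controls in both the centre and the outermost occupied wells. Their volumes and counts should agree. If a positional pattern remains despite equal volumes, check for uneven harvesting by processing a uniformly stimulated plate with half its duplicate plates turned through 180 degrees. A pattern that stays with the harvester positions points to blocked or leaking channels, whereas one that follows the wells suggests uneven temperature or dispensing.

From the existing plate, only the comparison between central wells is informative, and it should be treated as preliminary given the few controls. Do not rescale the outer counts for lost volume, since the cells' growth itself was affected. Base the conclusion on the balanced repeat, ideally with three or more donors.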